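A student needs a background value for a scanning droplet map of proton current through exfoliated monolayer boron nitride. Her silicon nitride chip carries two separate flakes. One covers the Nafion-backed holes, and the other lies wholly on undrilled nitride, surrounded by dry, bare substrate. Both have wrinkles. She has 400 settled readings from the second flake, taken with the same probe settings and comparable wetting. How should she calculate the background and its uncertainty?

Write each settled reading as I = b + t + e, where b is the instrument offset, t is proton transport to the collecting electrode, and e is noise with zero mean. Averaging gives an estimate of b + mean(t), so a valid blank requires t to vanish.

Steady transport needs both a crossing through the crystal and an onward path to the polymer. On a blocking support, a wrinkle can provide that path if its cavity reaches a hole, probably because it holds water. Such pixels would bias the average.

Here the second flake covers no hole and is surrounded by dry nitride. Its wrinkles all end without reaching polymer. Thus t = 0 on ridges and flat areas alike, leaving I = b + e.

The ordinary calculation therefore applies to all 400 readings. Estimate b as ΣI/400 and the noise as s = √[Σ(I − b)²/399]. For independent readings, the standard error of b is s/20. Plot the readings in time order to check for drift, then subtract b from the map over the holes.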